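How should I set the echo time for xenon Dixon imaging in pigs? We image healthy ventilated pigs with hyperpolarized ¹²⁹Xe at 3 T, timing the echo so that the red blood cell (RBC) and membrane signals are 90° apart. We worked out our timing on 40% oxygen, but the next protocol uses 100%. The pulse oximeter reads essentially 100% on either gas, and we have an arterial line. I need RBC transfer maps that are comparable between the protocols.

**Best answer:** Most people would keep the old timing, reasoning that saturated blood has a fixed RBC frequency. In pigs, that plateau appears not to hold. Their RBC shift falls with oxygenation, opposite to ours, and drops about 2 ppm between your two gases while the membrane stays near 197 ppm.

Plan from arterial oxygen pressure (PaO₂). Between roughly 180 and 390 mmHg, use these steps.

1. Estimate the RBC shift in ppm as 208.8 − 0.01 × (PaO₂ − 180).
2. Subtract 197 and multiply by 35.3 Hz/ppm to get the separation, Δf.
3. Calculate the nominal time to reach 90° as 1/(4Δf).

That time lengthens from about 0.60 to 0.73 ms, before pulse-related corrections. Your old setting would give only about 75°, mixing the two maps.

The pig evidence is thin, so confirm the timing in each animal. Wait about 20 minutes on the new gas, draw arterial blood, and measure the separation from a spectrum. Oxygen alone may also raise the RBC-to-membrane ratio by about a fifth.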